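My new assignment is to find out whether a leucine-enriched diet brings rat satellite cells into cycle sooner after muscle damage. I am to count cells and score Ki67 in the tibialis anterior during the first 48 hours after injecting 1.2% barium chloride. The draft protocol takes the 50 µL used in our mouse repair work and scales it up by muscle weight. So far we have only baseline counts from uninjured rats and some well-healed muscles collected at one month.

The draft scales up a dose chosen to destroy every fibre. In mice, 50 µL also kills most satellite cells within a day and makes the remainder divide late. Even 10 µL removes about half. If rats respond similarly, I could be testing the diet on a few delayed survivors. Healing at one month tells me nothing about this, because the doses look alike by then.

First, I should base the dose on the mouse 10 µL instead. Multiplying 10 µL by the ratio of rat to mouse muscle weight gives a starting guess, still at 1.2%. The evidence is thin even in mice and establishes no rat dose, so I will also try a smaller volume.

Next comes delivery, under anaesthesia and with pain relief. I will follow the customary technique, using a microsyringe and fine needle, injecting lengthwise for roughly ten seconds as I draw back, then waiting briefly before removal.

I will collect pilot muscles at 18 and 48 hours, together with uninjured ones, and calculate survival as the injured count over the uninjured count per muscle. Pax7 sections will tell me whether missing cells are truly gone. If much less than a third remains, I will revisit delivery and dose.

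I also need sections from both ends and the middle, because undamaged regions contribute resting cells and lower apparent activation. Better placement is my first remedy for those.

Then I will fix the smallest volume that injures consistently and use it for both diets. Muscles per sample will equal the cells required divided by a yield from the low end of my pilot.

Finally, I will report Ki67 percentages beside absolute numbers, since percentages conceal deaths. Mouse values of about one in five early and half by day four are only a guide, and a positive cell has not necessarily finished dividing.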